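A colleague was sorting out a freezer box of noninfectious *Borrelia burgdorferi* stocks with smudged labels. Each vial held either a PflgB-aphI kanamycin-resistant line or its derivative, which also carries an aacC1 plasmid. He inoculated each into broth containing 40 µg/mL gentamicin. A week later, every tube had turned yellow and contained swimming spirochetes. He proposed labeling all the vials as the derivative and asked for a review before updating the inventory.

PflgB-aphI alone can lift the gentamicin concentration needed to stop growth roughly fourfold, to around 80 µg/mL. Either line could therefore have yellowed these tubes, and relabeling should wait.

He should first grow authenticated samples of both lines in twofold gentamicin dilutions, since the threshold may vary by background. He should then choose a dose of at least 80 µg/mL that leaves the kanamycin-only culture red and without motile cells while the derivative thrives. Retesting the vials there, beside the known parent, and confirming aacC1 by PCR will identify them.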